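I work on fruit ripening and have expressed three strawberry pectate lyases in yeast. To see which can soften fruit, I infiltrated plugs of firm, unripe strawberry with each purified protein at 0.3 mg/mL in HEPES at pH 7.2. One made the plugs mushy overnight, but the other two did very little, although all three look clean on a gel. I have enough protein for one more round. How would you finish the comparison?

A plug turns mushy when enough pectin between its cells has been cut, and the cutting rate depends on the pH around the enzyme. Your scores thus reflect both each protein's ability and its tolerance of pH 7.2. Even related lyases can peak several units apart.

Spend a little protein on pH curves first. Track absorbance at 235 nm with 0.2% polygalacturonate and 0.1 mM calcium chloride, using overlapping buffers between pH 3.8 and 10. Move each enzyme by dialysis into the buffer where it works fastest and stays stable, steering clear of phosphate. Check activity again, then equalize protein and calcium.

Give a plug from the same berry the corresponding final dialysate alone, since the buffer might affect firmness. Compare the pairs after five hours and then each day, and quote the pH for each result.

Keep a HEPES set too, because the evidence behind this advice is narrow and comes from leaves. For any claim about ripening, also compare the enzymes at the pH of the fruit's cell walls.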